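Measuring how a hormone controls a fat-handling gene sounds simple: put rat visceral fat in a dish, add angiotensin II, and read the RNA. But I read that fat collected at midday responds, while fat from lights-on or from fasted rats apparently doesn't, probably because a relay protein is scarce.

What I take from this is that a uniform incubation needn't reset a living sample. Now for my own job.

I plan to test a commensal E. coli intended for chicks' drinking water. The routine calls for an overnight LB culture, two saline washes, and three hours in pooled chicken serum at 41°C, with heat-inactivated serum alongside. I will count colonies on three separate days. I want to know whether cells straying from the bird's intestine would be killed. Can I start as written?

I have specified the incubation carefully and simply inherited the step before it. My flask is the donor rat, and my serum tube is the dish. Washing will remove the broth, but needn't undo what growing there did. If gut cells are tougher, I will wrongly call this strain safe.

The rats can't tell me that direction. I get it from probiotic E. coli, which can be killed by serum after LB and yet multiply after glucose minimal medium. The mechanism is unknown. The little evidence from mouse feces favours minimal medium as the model of the gut, so for chickens I have only a suspicion.

Before starting, I'll add a parallel culture in M9 with 0.4% glucose, wash the starter, and match growth phases. Testing both together should show whether the medium matters. I'll judge on the higher survival, and seek confirmation with uncultured cells from birds carrying only this strain.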